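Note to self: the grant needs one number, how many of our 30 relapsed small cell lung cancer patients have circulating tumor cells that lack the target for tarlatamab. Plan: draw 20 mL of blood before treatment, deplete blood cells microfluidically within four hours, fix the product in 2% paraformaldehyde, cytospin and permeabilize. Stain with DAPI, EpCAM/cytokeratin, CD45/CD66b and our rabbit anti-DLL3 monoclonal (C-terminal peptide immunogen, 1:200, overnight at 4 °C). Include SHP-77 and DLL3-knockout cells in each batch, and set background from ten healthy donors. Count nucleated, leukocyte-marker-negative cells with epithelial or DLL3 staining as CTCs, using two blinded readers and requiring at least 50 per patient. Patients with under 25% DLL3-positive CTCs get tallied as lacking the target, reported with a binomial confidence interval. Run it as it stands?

I would first ask whether you could lose the cells or the antigen. Longer processing degrades cells and harder fixation masks epitopes, but four hours and 2% paraformaldehyde are moderate. Depletion avoids selecting on EpCAM. Too much antibody would create positives and too little would create negatives, but your knockout, SHP-77 and donor controls should expose gross errors either way. The 50-cell minimum trades precision against evaluable patients, and is reasonable provided those below it are reported as unevaluable.

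Permeabilization is harder to dismiss. With none, you see only what is exposed on the cell and lose cytokeratin staining. With enough for cytokeratin, you also see internal DLL3. Tarlatamab binds the extracellular domain on intact cells, whereas the C terminus of this type I membrane protein is cytoplasmic, and much DLL3 resides in the Golgi and other internal compartments. Your stain therefore measures total DLL3, and a cell with little accessible target could score positive. Your controls would not reveal that, because they test whether the antibody recognizes DLL3, wherever it sits. Nor can you simply omit the detergent, since this antibody needs access to the interior.

Could total protein be a good enough proxy? It may track surface protein in many patients, and it would do for a claim about expression. But your one number is how many lack the drug's target, and any patients with mainly internal DLL3 would be missed. I am confident about that mismatch, although I cannot tell whether it would change your tally much.

I would change the staining before drawing blood. Label the unfixed, depleted cells in the cold with an antibody to the DLL3 extracellular domain, then wash, fix, permeabilize and stain the remaining markers, and base the tally on surface signal. Because surface DLL3 is sparse and a dim stain risks the opposite error, first confirm that SHP-77 and knockout cells spiked into donor blood separate cleanly through the whole procedure.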